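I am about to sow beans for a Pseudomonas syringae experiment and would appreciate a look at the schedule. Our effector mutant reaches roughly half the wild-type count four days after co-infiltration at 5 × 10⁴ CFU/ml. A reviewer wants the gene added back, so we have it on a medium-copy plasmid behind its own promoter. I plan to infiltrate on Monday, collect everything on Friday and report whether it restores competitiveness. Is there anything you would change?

Sow enough for days 4, 7 and 14, and designate day 14 as decisive now. Friday alone could make a working plasmid look useless, because rescue may emerge only deep into the plateau. Few effectors have been examined this way, so treat these dates as provisional.

At each harvest, sample separate competitions of mutant and add-back against wild type. Analyze log(output ratio ÷ input ratio) with confidence intervals. Full rescue is supported when the add-back significantly exceeds the still-attenuated mutant and sits near zero. Confirm plasmid retention in those late leaves.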